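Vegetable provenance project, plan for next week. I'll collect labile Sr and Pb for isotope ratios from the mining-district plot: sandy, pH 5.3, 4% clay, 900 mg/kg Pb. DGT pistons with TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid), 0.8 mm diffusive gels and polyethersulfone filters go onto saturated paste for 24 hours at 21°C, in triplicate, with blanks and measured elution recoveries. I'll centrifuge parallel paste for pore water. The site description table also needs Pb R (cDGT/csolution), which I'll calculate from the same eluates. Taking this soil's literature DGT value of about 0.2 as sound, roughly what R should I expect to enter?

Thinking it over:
My first instinct is to copy 0.2, but that presumably came from Chelex, and it transfers only if my binding layer treats the soil the same way. Over 24 hours, with Pb diffusing at about 7 × 10⁻⁶ cm²/s through 0.09 cm of gel and filter, a 3 cm² window effectively clears 20 mL. Even at 1 mg/L in pore water, an R of 0.2 means just 4 µg, or 0.02 µmol. That should fit easily, and the crown's preference for Pb makes displacement by calcium unlikely. Modest differences in paste moisture or temperature should only nudge the ratio.

Calcium matters in another way, though. At perhaps 1 mM, some 20 µmol could reach the layer, a thousand times the Pb. Di(2-ethylhexyl)phosphoric acid takes up cations by releasing protons, two per calcium, whereas sodium-form Chelex mostly releases sodium. Even if a few tens of milligrams of resin limit the exchange, I could be sending 5 to 10 µmol of acid back through the gel.

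The soil receiving it is roughly the first millimetre or two, about 0.5 to 1 g. A carbonate-free sand with 4% clay might buffer 10 to 20 µmol per gram per pH unit, so a local drop of half a unit to one unit is plausible. From pH 5.3, that could raise dissolved Pb severalfold, and the same soil holds hundreds of micrograms to supply it. My centrifuged paste never sees this acid, so only the numerator rises. Blanks and elution recoveries would look perfectly normal.

I therefore expect the TK100 eluates to give an apparent R well above 0.2, roughly 0.5 to 1 and possibly higher. I'm fairly confident of the direction but much less of the size, since I have guessed the resin's acid load and the soil's buffering. I'll keep TK100 for the isotopes and put triplicate Chelex pistons on the same paste, entering their R, probably near 0.2, in the site table.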